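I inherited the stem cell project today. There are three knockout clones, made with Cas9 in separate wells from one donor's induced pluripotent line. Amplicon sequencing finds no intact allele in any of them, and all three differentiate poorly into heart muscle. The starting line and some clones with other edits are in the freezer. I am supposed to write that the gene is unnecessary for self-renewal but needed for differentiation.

What else could these clones share? The donor is heterozygous, and cutting can make a chromosome arm homozygous. If that lets knockouts survive, I would recover it repeatedly, with convincing amplicons each time. Agreement therefore proves neither claim.

I need genomes from the starting line, every knockout and the other edits. Wherever the parent is heterozygous, I'll plot alternate over total reads, looking for stretches moving from 0.5 to 0 or 1. Stretches confined to knockouts would suggest selection. If all three have long ones, essentiality stays open and the differentiation defect is confounded.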